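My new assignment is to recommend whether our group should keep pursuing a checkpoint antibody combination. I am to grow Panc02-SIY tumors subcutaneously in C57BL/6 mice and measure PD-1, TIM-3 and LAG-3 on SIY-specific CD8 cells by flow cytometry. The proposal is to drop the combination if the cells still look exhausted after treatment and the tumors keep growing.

The costly mistake would be to discard a good therapy because of how I got the tumors to grow. A lone dose of anti-CD8 at inoculation gives complete take with at least one pancreatic line expressing a model antigen. Roughly three weeks on, CD8 cells are plentiful in the tumor and display exhaustion-associated markers. My panel could easily make that look like an ordinary response, although the initial CD8 response was removed.

In some models, a brief block at implantation prevents later cures by radiation plus anti-CTLA4. Anti-CD8 does it if counts remain low when therapy begins. CD40L blockade does it too, and wipes out CD103-positive tumor-specific CD8 cells while antigen-specific numbers look normal. I have no proof of failure three weeks after anti-CD8, or with our antibodies, but my design must be able to reveal it.

1. I'll check unaided take and skip depletion if it is reliable.
2. Otherwise, I'll pilot validated depleting anti-CD8 against isotype, giving 200 µg intraperitoneally on day 0 only, when I inject 2.5–5 million cells.
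3. I'll follow take and count circulating CD8 cells at around day 3, then weekly. I'll watch size closely, since depleted mice can reach humane limits sooner.
4. I'll adopt depletion if take improves and counts fall, then rebound to near control values by my start date. Three weeks is a practical wait, though it may not be optimal. If the pilot misses those conditions, I'll pause and rework the antibody, dose or timing.
5. Most importantly, however good the counts look, I'll give undepleted mice the same combination at a similar tumor size, keeping untreated mice for both groups.
6. I'll add CD103 to the exhaustion panel and read it on SIY-specific CD8 cells in every group's tumors.

I'll recommend dropping the combination only if it fails in undepleted mice as well. If it works there, we keep it.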